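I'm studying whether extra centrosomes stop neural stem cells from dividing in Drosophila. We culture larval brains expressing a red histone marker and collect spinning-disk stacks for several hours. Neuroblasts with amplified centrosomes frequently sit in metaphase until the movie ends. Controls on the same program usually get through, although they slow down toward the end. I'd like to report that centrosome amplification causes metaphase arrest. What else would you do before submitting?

I would look for the arrest in brains you have never filmed. Your slowing controls suggest stress, and extra centrosomes could turn that same stress into a complete block.

Culture both genotypes with and without filming, matching dissection, marker, medium and duration. Fix them simultaneously and score the fraction of neuroblasts in metaphase, using brains as replicates. Compare the genotype gap between conditions. Credit amplification with whatever accumulation remains in unfilmed brains. Until then, write that the cells stalled during live imaging and may be unusually sensitive to it.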